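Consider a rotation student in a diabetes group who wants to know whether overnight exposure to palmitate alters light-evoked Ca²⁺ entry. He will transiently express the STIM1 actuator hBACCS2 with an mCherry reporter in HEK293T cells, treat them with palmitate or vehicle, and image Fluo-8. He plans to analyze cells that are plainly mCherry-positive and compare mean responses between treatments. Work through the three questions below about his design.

**Question 1. When does choosing cells by reporter brightness give a misleading picture of this actuator?**

It does so when responses fall as expression rises, which happens with transiently expressed hBACCS2 in the β-cell line HIT-T15. The actuator opens the cell's own Orai channels, and in strongly expressing cells of that line the supply of usable Orai limits the response. Picking the brightest cells there selects weaker responders. Work in that line therefore uses the species-matched Orai on the same transcript, with expression levels chosen by measured response.

**Question 2. Does that concern apply to this student, and which detail decides it?**

It does not apply, because his cells are HEK293T. Nearly all of them respond to hBACCS2 alone, and giving them extra ORAI1 adds nothing. Their own channels are sufficient for the actuator. The diabetes group and the palmitate treatment make the project sound like a β-cell experiment, but what counts is the cell in the dish. His actuator-only plasmid is appropriate, and mCherry serves its ordinary purpose of identifying transfected cells.

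**Question 3. How should he carry out the comparison?**

He transfects the dishes alike and applies palmitate or vehicle overnight. Between 24 and 36 h after transfection, he loads 2.5 μM Fluo-8/AM in the dark. He moves the cells into room-temperature Ringer's solution with 2 mM CaCl₂, finds plainly red cells, and stimulates and images them at 488 nm, taking one frame every 5 s.

For each cell, he subtracts the initial fluorescence from the value at 100 s and divides by the initial fluorescence to obtain ΔF/F. As in any such recording, he counts and excludes cells with high resting Ca²⁺ or responses beyond the dye's range, and keeps nonresponders. He should go ahead with his existing plasmid and compare mean ΔF/F between the palmitate and vehicle dishes.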